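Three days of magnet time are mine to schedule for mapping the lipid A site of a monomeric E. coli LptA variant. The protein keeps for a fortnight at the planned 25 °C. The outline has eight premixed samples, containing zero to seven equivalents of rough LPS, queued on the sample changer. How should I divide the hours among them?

Ageing in the queue is the obvious fear, but three days is well within this protein's lifetime. Before sharing out hours, though, I notice that the series is built on a ligand with little solubility. Rising totals of such a compound needn't give rising accessible concentrations, so every tube may contain essentially free protein. Rough LPS can fail with E. coli transport proteins, and detergent is no sure rescue. I could spend the whole booking on eight identical spectra and decide that the variant is inactive.

I'll build the schedule around smooth LPS, for the dispersal that its O-antigen provides, although only lipid A binds. Day one goes to the reference and 0.1 mg/mL, in 50 mM phosphate, pH 8, with 150 mM NaCl. Day two covers 0.2–0.5 mg/mL, where some other proteins lose signal over whole domains, probably by joining micelles. That means checking intensity ratios between additions, so I won't premix. If the ratios hold, day three goes to a long acquisition at about 0.8 mg/mL, since the shifts will be small, with no time set aside for reaching saturation.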